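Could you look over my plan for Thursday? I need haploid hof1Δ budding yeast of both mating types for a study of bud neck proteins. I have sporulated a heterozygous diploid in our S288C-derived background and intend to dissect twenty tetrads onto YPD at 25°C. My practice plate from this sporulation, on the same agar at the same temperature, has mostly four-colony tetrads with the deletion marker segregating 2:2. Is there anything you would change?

Go ahead on YPD at 25°C. The medium becomes a concern when mutant spores fail to form colonies, as happens in W303, where hof1Δ spores die on YPD at 25°C but mostly grow on synthetic complete glucose plates. Your background is different, and your practice plate settles the matter, since four survivors with 2:2 segregation means that both mutant spores grew. Dissect as planned, score the marker and mating type, and promptly freeze several independent segregants whose colony size is typical of the mutant.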